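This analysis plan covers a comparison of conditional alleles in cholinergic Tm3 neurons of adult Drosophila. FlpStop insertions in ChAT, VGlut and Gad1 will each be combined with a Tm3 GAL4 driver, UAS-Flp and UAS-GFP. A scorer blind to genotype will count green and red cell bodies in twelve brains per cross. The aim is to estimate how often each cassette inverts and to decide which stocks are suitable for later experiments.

We predict that ChAT will label most Tm3 cells and that VGlut and Gad1 will label few or none, because reporters can apparently be silenced with their host genes. Red counts alone could therefore condemn sound stocks. Both predicted dark alleles will also be crossed to nSyb-GAL4 with UAS-Flp from the outset. If they label there and ChAT labels Tm3, zeros will be retained as valid results. Each brain's double-positive fraction of green cells will be reported as a lower bound on inversion. Since silencing is unproven, claims about dark cells will require orientation-specific PCR.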